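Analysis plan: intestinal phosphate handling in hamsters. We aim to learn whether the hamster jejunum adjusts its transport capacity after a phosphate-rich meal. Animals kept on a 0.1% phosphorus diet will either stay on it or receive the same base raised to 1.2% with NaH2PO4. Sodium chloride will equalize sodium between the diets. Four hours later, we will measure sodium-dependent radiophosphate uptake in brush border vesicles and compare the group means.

The supplement is a dihydrogen salt, so it acidifies the food, and sodium chloride cannot control for that. We will add a third diet reaching 1.2% phosphorus with blended monobasic and dibasic salts, adjusted until its water slurry matches the base's pH, with cations balanced throughout. The primary contrast will be blend versus base. Increased uptake will be credited to phosphate only if both supplemented diets produce it, while an increase with NaH2PO4 alone will implicate the formulation. Rodent evidence is mixed and acidity's role unproven, so these three arms will check it in hamsters.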